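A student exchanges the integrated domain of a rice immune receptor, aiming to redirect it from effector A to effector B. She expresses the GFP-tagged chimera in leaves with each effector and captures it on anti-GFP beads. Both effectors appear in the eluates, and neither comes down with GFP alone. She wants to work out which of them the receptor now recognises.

Beads capture the whole receptor, so a band can arise through the integrated domain or through the remainder, directly or via partners. Swapping replaces only the first route. Effector A can therefore persist without binding the new domain or triggering defence. Deleting the domain isolates the second route, so run that construct beside parent and chimera from the start, with both effectors. This checks a route known from few receptors. Purified domain tests the first route. Neither route guarantees signalling, so judge the switch by helper-dependent cell death with B and none with A.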